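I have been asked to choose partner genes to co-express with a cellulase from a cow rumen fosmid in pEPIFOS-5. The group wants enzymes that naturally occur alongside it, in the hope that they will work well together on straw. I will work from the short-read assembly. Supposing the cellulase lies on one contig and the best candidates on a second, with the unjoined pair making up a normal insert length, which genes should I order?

A quick shortlist could present enzymes from different organisms as natural partners. Clones of this type can hold two separate inserts in one circle, with two whole vector copies between them, while the contigs still total just over 30 kb. I therefore need long reads, assembled into the full circle with vector retained. If reads cross a complete backbone between the contigs, I will treat their origins independently. If they join without vector, both can supply partners. Until then, I will order only genes from the cellulase's own well-supported contig.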